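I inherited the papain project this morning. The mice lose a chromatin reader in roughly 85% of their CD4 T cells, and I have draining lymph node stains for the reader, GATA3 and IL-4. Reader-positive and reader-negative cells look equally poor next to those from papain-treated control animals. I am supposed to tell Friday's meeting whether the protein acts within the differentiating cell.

A quick slide saying "no intrinsic role" could dismiss a real requirement. The few undeleted cells may be failing because their deleted neighbors supply too little IL-4. That explanation is unproven, so I need to see mutant cells amid a working response.

I will propose 50:50 chimeras of congenically marked mutant and wild-type marrow, given papain after at least eight weeks, and compare the donors' GATA3+ IL-4+ frequencies within each mouse. If only the mutant cells fail, the defect is intrinsic. If both fail, I will repeat with less mutant marrow.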